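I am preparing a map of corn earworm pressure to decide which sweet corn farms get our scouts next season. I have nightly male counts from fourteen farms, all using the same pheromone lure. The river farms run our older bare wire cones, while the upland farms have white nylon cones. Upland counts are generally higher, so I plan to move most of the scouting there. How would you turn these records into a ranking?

Your low-count farms are also the ones with gray traps. Males apparently home in on brightness as well as scent, and bare wire can catch under half what white nylon does, so postpone the ranking. Run both designs together at several farms, alternating positions nightly, to estimate how much of the gap is equipment. Next season, use one design everywhere, such as wire with white cheesecloth over cone and collector. Wrapping boosts catches by an inconsistent amount and may overshoot nylon, so measure its effect locally and recalibrate your spray thresholds.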